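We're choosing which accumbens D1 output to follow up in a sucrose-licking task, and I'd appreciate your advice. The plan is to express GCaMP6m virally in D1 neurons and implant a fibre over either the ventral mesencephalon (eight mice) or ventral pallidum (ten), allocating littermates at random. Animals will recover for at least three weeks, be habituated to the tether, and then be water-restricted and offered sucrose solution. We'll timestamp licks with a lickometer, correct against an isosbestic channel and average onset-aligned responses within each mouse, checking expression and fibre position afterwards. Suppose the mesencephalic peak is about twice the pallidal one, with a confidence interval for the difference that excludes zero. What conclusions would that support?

It would support the conclusion that D1 axons in the ventral mesencephalon show a larger bulk calcium response at the onset of sucrose licking than those in the ventral pallidum. Provided your histology shows comparable expression and good placement, the mesencephalic output is a reasonable first choice to follow up.

Random allocation of littermates makes the groups comparable, isosbestic correction reduces movement and bleaching artefacts, and averaging within mice means that the interval reflects variation between animals. Excluding zero supports the direction of the difference, although with eight and ten mice the twofold size is approximate.

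Water restriction could conceivably matter, since thirst raises the value of fluid and can be mildly stressful. However, both groups share it, and they will have recovered from surgery and become used to the tether. To create your result, routine restriction would have to double one pathway's response relative to the other's, and nothing here suggests such a selective effect. You are also choosing a pathway to study in this same task, so thirsty, motivated mice are the relevant ones to measure. I would keep the restriction as planned.

Photometry reports pooled axonal calcium, so twice the peak does not translate into twice the firing or twice the behavioural importance. The natural next experiment is to inhibit the mesencephalic terminals at lick onset and ask whether licking changes.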